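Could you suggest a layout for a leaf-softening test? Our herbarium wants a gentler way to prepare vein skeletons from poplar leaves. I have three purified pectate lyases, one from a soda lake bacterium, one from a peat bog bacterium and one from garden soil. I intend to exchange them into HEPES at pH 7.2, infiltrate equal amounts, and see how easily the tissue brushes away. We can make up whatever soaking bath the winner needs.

Soda lakes are alkaline and peat bogs are acidic, so these enzymes may work best several pH units apart. At 7.2 you could reject your strongest macerator simply because the buffer holds it back. Habitat is only a hint, so begin by measuring.

Assay each enzyme from pH 3.8 to 10 in overlapping 50 mM acetate, MES, Tris and glycine buffers. Use 10 µL of desalted protein per 190 µL of buffer with 0.2% polygalacturonate and 0.1 mM calcium chloride. The steepest blank-corrected rise at 235 nm identifies the buffer to dialyze that enzyme into.

After dialysis, spin, confirm activity, and set all three to 0.4 mg/mL with equal calcium. Put enzyme on one side of the midrib and its final dialysate on the other, because acid or alkali alone can damage tissue. Add an inactivated-enzyme patch too. Check softening at five hours and daily for up to a week.

Since your bath is adjustable, choose the best pairing of enzyme and pH, and record both.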